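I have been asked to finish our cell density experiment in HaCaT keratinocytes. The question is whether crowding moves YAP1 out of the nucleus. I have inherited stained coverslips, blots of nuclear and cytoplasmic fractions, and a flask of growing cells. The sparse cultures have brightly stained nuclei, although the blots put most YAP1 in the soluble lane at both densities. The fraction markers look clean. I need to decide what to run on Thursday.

Normally I would trust ordinary fractionation for this, but those bright nuclei suggest YAP1 escaped during extraction. Clean markers cannot exclude that. I'll therefore hold it in place before lysis with the cleavable crosslinker DSP, giving rinsed cells 1 mM in PBS for 30 minutes at room temperature. After a Tris quench, lysis in 6 M guanidine should remove actin and most background while YAP1 stays with chromatin. I'll rinse the pellet well, reduce it with DTT and blot. Not every lab sees leakage, so I need uncrosslinked dishes and fresh coverslips alongside.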